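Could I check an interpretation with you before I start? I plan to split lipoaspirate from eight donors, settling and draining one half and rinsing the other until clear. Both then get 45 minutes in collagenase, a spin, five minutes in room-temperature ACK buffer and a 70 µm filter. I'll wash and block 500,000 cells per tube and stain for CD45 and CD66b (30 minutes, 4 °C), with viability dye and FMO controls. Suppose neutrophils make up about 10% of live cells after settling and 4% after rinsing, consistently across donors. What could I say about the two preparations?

The ACK step catches my eye first, because your readout is a share of live cells, and anything that kills nucleated cells selectively could shift it. But red cells burst quickly in ammonium chloride because their abundant anion exchanger and carbonic anhydrase drive rapid salt and water entry. Leukocytes and stromal cells swell much more slowly, and five minutes at room temperature is a routine exposure that neutrophils tolerate well. To create your difference, the buffer would have to remove roughly 60% of the neutrophils from the rinsed half while sparing those in the settled half. With both getting the same brief treatment, that isn't plausible, so I'd keep the step as it is.

I'd therefore take the result at face value. Rinsed lipoaspirate yields a stromal vascular fraction with a smaller share of neutrophils than settled lipoaspirate does, lower by six percentage points, or 60% in relative terms. Since each donor supplies both halves, a consistent drop across all eight is good evidence that the preparation method is responsible.

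It also makes physical sense. Liposuction mixes blood into the fat, and neutrophils are the most abundant white cells in blood. Settling leaves some bloody fluid between the fragments, whereas rinsing until clear carries most of it away. The remaining 4% probably includes cells held in small vessels or within the tissue itself.

For the write-up, I'd plot CD45-positive, CD66b-positive cells as a percentage of live singlets, join each donor's two values, and give the mean paired difference with its confidence interval. You could then say that rinsing reduced neutrophils from about 10% to 4% of the live cells recovered, consistent with more thorough removal of contaminating blood.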